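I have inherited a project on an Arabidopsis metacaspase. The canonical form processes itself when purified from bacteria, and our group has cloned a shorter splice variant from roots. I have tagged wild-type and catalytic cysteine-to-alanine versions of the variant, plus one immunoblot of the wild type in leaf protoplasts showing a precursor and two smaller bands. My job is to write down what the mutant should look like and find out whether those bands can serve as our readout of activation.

I must separate the cuts this variant makes itself from the cuts other enzymes make in it, and remove only the first kind from my mutant prediction. It is tempting to draw one heavy precursor band, but the mutant keeps its cleavage sites, and protoplasts contain plenty of proteases. The splice change may also alter self-processing. Purified canonical protein cannot settle either point.

First, I will check whether anyone has tested an inactive mutant of this variant in leaf protoplasts. Unless they have, I will draw two outcomes. In one, the mutant accumulates as precursor and loses the smaller bands. In the other, both lanes have comparable precursor and matching fragments. The calpain-3 variant hMp84 behaves the second way in melanoma cells, although that evidence is limited and cannot tell me what a plant enzyme will do.

Second, I will transfect empty vector, wild type and mutant into one batch of protoplasts and sample at matched early and late times. There is no attached layer here, so I will keep intact protoplasts and the damaged material I would normally discard as separate samples.

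Third, I will lyse a parallel aliquot directly in hot denaturing buffer. Bands that appear only after gentle extraction probably formed in the tube.

Fourth, using unsaturated exposures, I will calculate the cleaved fraction as fragment signal divided by fragment plus full-length signal. Fragments that vanish in the mutant depend on the construct's activity. An unchanged fraction points to other proteases, and a partial drop suggests both routes.

Fifth, I will assay substrate cleavage for both constructs against the empty-vector background. Similar lanes would not show that the mutation failed, and fragments alone would not prove activation. I will adopt a band as our readout only if it depends on the active site and tracks that independent assay.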